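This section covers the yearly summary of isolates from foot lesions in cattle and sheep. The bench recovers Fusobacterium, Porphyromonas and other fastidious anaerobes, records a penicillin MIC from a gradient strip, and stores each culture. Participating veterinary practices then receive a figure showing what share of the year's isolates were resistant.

1. Retest all strip-susceptible cultures, or a random sample, by agar dilution. Strips can read penicillin MICs low, hiding resistance in this group.
2. Confirm strip-resistant cultures too, keeping one breakpoint so that results are comparable.
3. Report p + (1 − p)q to include missed resistance. Here p is the confirmed strip-resistant fraction of all isolates, and q is the fraction of retested susceptible cultures proving resistant. Measure q locally, because evidence for individual genera is sparse.
4. Label unconfirmed rates as probable underestimates, since confidence intervals ignore this bias.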